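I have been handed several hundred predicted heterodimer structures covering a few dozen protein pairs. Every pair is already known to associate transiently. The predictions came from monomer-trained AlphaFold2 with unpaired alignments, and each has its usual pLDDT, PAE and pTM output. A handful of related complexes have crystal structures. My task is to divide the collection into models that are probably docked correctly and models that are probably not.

The essential step is to relax each model under constraints and judge it by cross-interface energy. I will run FastRelax with unramped coordinate constraints on both backbone and side chains, then InterfaceAnalyzer with REF15. My provisional pass mark is −16 Rosetta units or lower.

Sorting on confidence would be quicker, so why bother? Incorrect models generally have good folds, which makes overall pLDDT nearly useless. Interface pLDDT rivals energy for spotting highly accurate models, but I also want the approximately right ones, and there it hardly improves on pTM. Energy picks up the scant contact typical of wrong poses. I will therefore favour models that pass on both counts without dropping any solely for lukewarm confidence.

Not every lab sees the same advantage, so the crystal structures will be my check. I will predict those complexes the same way, compare the scores, choose the threshold that maximises sensitivity plus specificity, and bootstrap by complex, expecting wide uncertainty from so few. I will also remove contact-free models and see whether energy still beats plain interface area.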